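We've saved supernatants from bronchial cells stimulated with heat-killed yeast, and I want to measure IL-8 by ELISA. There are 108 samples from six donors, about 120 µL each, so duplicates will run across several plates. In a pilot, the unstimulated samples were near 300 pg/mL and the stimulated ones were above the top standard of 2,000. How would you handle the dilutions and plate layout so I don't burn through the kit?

I'd spend a few strips finding the dilution first, then run two donors per plate.

1. Test stimulated samples from two or three donors, including your likely strongest, at 1:10, 1:30, 1:100 and 1:300 alongside standards. Choose a dilution that lands mid-curve and agrees with its neighbours after correction.
2. Run unstimulated samples at 1:3, giving about 100 pg/mL, provided your bottom standard is around 31. For 100 µL wells, mix 75 µL with 150 µL of kit diluent. That leaves too little for an identical repeat, so use 1:4 with 55 µL if your curve is reliable at the low end.
3. Keep each donor on one plate so plate differences don't distort treatment comparisons. Assuming 18 samples each, two donors in duplicate take 72 wells, and seven standards plus a blank take 16.
4. Use the spare wells for a medium blank and aliquots of one pooled supernatant to check agreement between plates.

That makes three plates, plus part of a fourth for the pilot and repeats. Read the first before committing the others, and rerun anything above the curve at a higher dilution.

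Spin the thawed samples to pellet leftover yeast, and prepare dilutions in a polypropylene plate matching your layout, so you can load quickly with a multichannel.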